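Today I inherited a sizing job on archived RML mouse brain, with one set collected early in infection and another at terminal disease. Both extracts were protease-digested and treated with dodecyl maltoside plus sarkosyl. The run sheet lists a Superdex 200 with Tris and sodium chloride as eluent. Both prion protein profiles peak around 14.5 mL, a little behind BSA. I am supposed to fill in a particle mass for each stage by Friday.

What catches my eye is that the detergents were only in the injected samples. Their micelles would emerge about where these peaks sit. Prions probably stay stuck on the matrix until those micelles arrive, so matching peaks could conceal very different sizes. Light scattering would not rescue me, since it could mostly measure micelles.

I expect the terminal material to be mostly large, somewhere from hundreds of kilodaltons to megadaltons. The early material could really be small, as freshly amplified prions can be. Other labs' results are inconsistent, so I must measure both.

I will book the ultracentrifuge first. Each load and peak goes onto sucrose velocity gradients, with monomer and size standards in parallel and a detergent-containing version included. I will match sample density to the top layer to avoid reaggregation at the interface. Small oligomers should barely move.

Meanwhile, I will repeat the chromatography with both detergents throughout. Earlier elution would point to adsorption.

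Friday's table will give sedimentation bounds, source, stage and standards. If the gradients are unfinished, both entries will read "size undetermined", with "probably large multimers" added only for the terminal set.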